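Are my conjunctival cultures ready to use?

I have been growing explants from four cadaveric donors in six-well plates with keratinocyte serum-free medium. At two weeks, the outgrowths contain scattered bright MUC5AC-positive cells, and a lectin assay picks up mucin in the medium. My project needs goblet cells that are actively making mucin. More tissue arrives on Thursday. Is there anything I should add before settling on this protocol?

Best answer: Freeze RNA and protein from Thursday's freshly isolated epithelium, so each donor has a day-0 reference. Cells can stain and secrete after MUC5AC transcripts become undetectable, possibly by drawing on old stores.

Harvest sister outgrowths, without explants, on days 7 and 14. Run MUC5AC RT-qPCR, blot for its smear around 500 kDa and above, and measure lysate and medium mucin per total cell protein, using equal collection intervals. Accept the protocol only if transcript stays quantifiable, the smear stays clear, and all four measures hold up. Check against day 0 too, since much is lost within a week.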